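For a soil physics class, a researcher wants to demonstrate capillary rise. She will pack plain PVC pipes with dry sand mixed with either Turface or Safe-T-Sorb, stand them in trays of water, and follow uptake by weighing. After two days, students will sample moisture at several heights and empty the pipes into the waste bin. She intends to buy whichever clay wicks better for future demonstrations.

**Question 1. When would plain pipe and a clay chosen only for wicking be a poor design?**

They would be risky if the columns had to support plants. Soybean watered from below in sand and calcined clay becomes stunted and shallow-rooted in bare PVC, while it stays healthy and sets seed in pipe lined with polyethylene. In that system, sand with Turface wicks well, yet the plants develop dead leaf spots and often die before maturity. Sand with Safe-T-Sorb supports healthy growth. Other crops might respond differently, so a grower should use sleeves unless a comparison shows them unnecessary, and should test a substitute clay through to maturity.

**Question 2. Does either concern change this demonstration?**

No. The pipes hold only mineral grains and water, and are emptied after two days. Both concerns involve plant growth, and nothing is being planted. Wicking is the very property she wants to show, so it is the right basis for choosing a clay. Turface remains a legitimate candidate, and neither sleeves nor a growth test would help answer her question.

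**Question 3. How should she make the choice?**

1. Cut equal lengths of the same pipe, and fasten mesh over the bottoms.
2. Mix each dry clay with the same sand at the same volume ratio.
3. Pack several columns per mix in the same way, and weigh each one.
4. Stand them in equal depths of water, keep the level constant, and cover the tops loosely to limit evaporation.
5. Reweigh at fixed times, allowing the same brief drainage each time.
6. After two days, take samples at matching heights, and weigh them before and after oven drying.
7. Plot uptake against time and moisture against height.

She should keep the unlined pipes and buy the clay that gives the higher, more consistent rise within the two days.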